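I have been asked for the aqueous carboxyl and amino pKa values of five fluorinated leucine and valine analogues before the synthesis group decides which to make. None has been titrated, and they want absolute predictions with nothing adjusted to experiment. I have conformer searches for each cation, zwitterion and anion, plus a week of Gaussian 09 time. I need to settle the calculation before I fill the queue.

Each predicted pKa will come from free energies of molecules placed in cavities in a dielectric. Some electron density always extends beyond the cavity, especially for anions and zwitterions, and solvent models treat that density differently. With nothing fitted, any imbalance between charge states lands in my answer.

My habit would be IEF-PCM with UAKS radii, but that can run about two units high. I will use D-PCM with explicit escaped-charge compensation, which should cut the root-mean-square error by half a unit to one unit, apparently by removing upward bias. The compensation is what I must get right, because D-PCM loses its advantage without it.

First I will optimize the lowest conformer of each state with IEF-PCM/6-31+G* and obtain thermal corrections there.

Next come single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the additional PCM section. I will confirm that the output shows compensation and the cavitation, dispersion and repulsion terms, then add the thermal corrections. I should leave the cavity alone and resist a bigger basis, which tends to push predictions upward.

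Water and hydronium get identical treatment, since experimental solvation energies could spoil the error cancellation. For HA + H2O → A⁻ + H3O⁺, I then take pKa = ΔG/1.364 − 1.74, with ΔG in kcal/mol at 298 K and everything at 1 M.

As a check, I will add hydroxide and calculate water autoionization, where pKw = ΔG/1.364 − 3.48 should give about 15–16. Support for these settings comes only from the amino acids used to choose them, so I will also run leucine, valine and any measured fluorinated relatives with both solvent models. Signed errors for each group will separate offset from scatter. The synthesis group should expect errors of one to two units even so.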